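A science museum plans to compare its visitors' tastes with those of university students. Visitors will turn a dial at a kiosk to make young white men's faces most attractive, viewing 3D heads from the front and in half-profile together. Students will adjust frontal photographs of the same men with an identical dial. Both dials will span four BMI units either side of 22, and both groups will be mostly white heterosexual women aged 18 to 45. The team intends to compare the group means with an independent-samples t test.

**If visitors choose heavier faces, does that show that their tastes differ?**

No, because each group sees its own format. Women set two-view 3D faces of this kind about 1.4 BMI units heavier than matched frontal photographs. They reduce the photographs by slightly more than a unit and leave the heads near 22. Exchanging similar groups, such as students and online raters, moves the mean only around a tenth as far. The t test could thus be highly significant even if visitors and students have identical tastes, and recruiting more people would not untangle the two influences.

**How can the team find out what the display contributes?**

It should have one set of women adjust the same men in both formats, assigning block order at random. For each woman, it calculates d = mean 3D setting − mean photograph setting. The average d is the offset, and its standard error is the standard deviation of d divided by the square root of the number of women. Each format should also be compared with 22 on its own. The team should then repeat the task with a recentered dial, for example one covering 20 to 28. If it needs to distinguish the extra view from the way the heads are made, it can add front-only 3D trials.

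**What should it do with the outcome?**

If the means travel with the dial's center, indifference or range bias becomes a suspect, and the team should avoid describing those settings as an ideal weight. If the offset is negligible, it can compare the groups as planned. If the offset is clear and similar across ranges, it can try adding it to the student mean, carrying its error into the comparison. If the offset is erratic, or there is no time to measure it, the team should show both groups the same format.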